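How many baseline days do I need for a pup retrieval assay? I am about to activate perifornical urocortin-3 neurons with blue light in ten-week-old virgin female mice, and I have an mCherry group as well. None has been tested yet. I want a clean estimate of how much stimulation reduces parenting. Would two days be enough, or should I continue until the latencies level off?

Use none. Even one unstimulated meeting with pups can establish parenting that this stimulation no longer overrides, pushing your estimate towards zero. Habituate to the tether without pups, then run five-minute tests with the laser ON, OFF and ON, a day apart, treating the mCherry mice identically. The middle session supplies your reference. Test the group-by-session interaction, expecting controls to improve while stimulated females worsen mainly in the second ON session. Evidence for the order effect is limited, so compare both starting orders if you have spare mice.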